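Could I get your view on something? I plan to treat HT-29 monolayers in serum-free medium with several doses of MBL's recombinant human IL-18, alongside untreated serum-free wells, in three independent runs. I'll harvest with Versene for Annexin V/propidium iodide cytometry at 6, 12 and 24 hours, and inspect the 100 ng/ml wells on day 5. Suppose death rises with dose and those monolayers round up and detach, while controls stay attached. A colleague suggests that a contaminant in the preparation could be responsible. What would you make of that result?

Anything in the vial is diluted along with the cytokine, so dose dependence alone cannot exclude a contaminant. The question is how much could reach the cells.

The obvious candidate from bacterial expression is endotoxin. At a typical specification of under 1 EU per microgram, 100 ng/ml delivers at most roughly 10 pg/ml. HT-29 cells respond weakly to endotoxin, especially without serum to supply LPS-binding protein and soluble CD14. Even a thousandfold excess would be unlikely to destroy the monolayer. Residual bacterial protein would amount to a few ng/ml at most, and formulation ingredients are heavily diluted. IL-18 itself arrives at about 5 nM, enough to engage its receptor.

At harvest, dying cells can be lost with the medium, so floaters should be pooled with the Versene fraction. Losing them would understate death. Versene injury and serum withdrawal also affect the controls, and the day 5 detachment is seen without harvesting.

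The likeliest reading is that IL-18 causes dose-dependent death under these serum-free conditions, and a contaminant is an improbable explanation. Checking the lot's endotoxin value and showing rescue with IL-18 binding protein or a neutralising antibody would answer the colleague directly.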